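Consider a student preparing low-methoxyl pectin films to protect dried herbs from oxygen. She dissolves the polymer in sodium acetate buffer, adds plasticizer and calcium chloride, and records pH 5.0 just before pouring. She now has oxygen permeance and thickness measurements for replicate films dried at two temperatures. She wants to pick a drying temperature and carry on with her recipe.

She can go ahead. Calcium chloride causes trouble when it drags unbuffered pectin toward pH 3.5, leaving only half the carboxyls charged for crosslinking. Equimolar calcium propionate or acetate may then improve the barrier, though labs disagree and you would check against a chloride control. Her buffer, however, held pH 5.0 after the calcium went in, so about 97% are already ionized. Changing salts has little to add. She should keep the chloride, multiply each permeance by thickness, and choose the temperature giving reliably lower values at her storage humidity.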